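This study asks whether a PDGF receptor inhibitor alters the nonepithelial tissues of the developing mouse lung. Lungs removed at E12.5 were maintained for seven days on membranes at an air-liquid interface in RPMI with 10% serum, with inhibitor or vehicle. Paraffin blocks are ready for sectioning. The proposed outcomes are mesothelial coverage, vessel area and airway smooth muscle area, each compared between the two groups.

After a week in such cultures, WT1, ALDH1A2 and KDR can depart from their in vivo patterns even in controls. Scoring against the embryonic appearance could therefore label normal explants as defective.

Mesothelium will be recorded as not assessable by default, including on the air-facing surface. Coverage will be calculated only if WT1 or ALDH1A2 reproducibly outlines independent day-seven vehicle explants. Combining the two offers no protection, since both can fail.

Each staining run will include identically processed, uncultured E14.5 lung. Correct staining there alongside failure in vehicle explants will point to a culture effect.

Vessels will be measured with EMCN, and smooth muscle with ACTA2. Both generally retain their patterns, but the evidence is limited and qualitative, so they must pass the same validation.

Scorers will be told that absent, patchy or misplaced mesothelial staining does not by itself establish injury, cell loss or drug action. Before comparing groups, we will apply the criteria to blinded controls and revise or drop any criterion that calls them abnormal.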